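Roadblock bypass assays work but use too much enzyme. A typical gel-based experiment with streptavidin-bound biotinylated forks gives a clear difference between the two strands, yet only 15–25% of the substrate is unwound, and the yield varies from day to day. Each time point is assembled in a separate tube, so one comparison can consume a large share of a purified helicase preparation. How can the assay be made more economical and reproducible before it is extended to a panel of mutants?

Switch to one small master reaction per substrate and withdraw time points from it. For example, take four 4 µL samples from 20 µL into EDTA/SDS stop buffer. This saves enzyme and removes variation between tubes. A yield of 15 to 25% is usable, so prioritise consistency.

- Titrate enzyme once against about 1 to 2 nM fork, or the lowest concentration you can quantify, and choose a level below saturation.
- Improve loading before adding more protein. For a slow loader such as CMG, preincubate with DNA and about 0.1 mM ATPγS for 30 to 120 minutes, then start with 2 to 5 mM ATP.
- Try adding streptavidin after loading, 5 to 10 minutes before ATP. Prebinding it to a short fork can lower yield, probably by hindering CMG loading. This depends on the fork and helicase, so compare both orders once. Confirm the shift, and add excess free biotin with the ATP to prevent rebinding.
- Run a no-enzyme biotin chase, since streptavidin can fall off internal biotin-dT in duplex DNA. If loss is substantial, use traptavidin or a PEG4 spacer.
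- Test for reannealing by adding a 10- to 20-fold excess of unlabelled trap oligo with or just after ATP. Added earlier, it can sequester helicase.
- Reduce daily variation with single-use enzyme and neutralised ATP aliquots, one substrate batch, low-binding tubes and 0.1 mg/mL BSA.

For the panel, screen each mutant at one time point on the rising part of the curve, with wild type alongside. Normalise to the same fork without streptavidin, so weak unwinding isn't mistaken for poor bypass, and reserve full time courses for hits.

If enzyme is still limiting, a fluorophore and quencher fork in a low-volume 384-well plate gives a whole curve from 10 to 20 µL. Validate it against the gel first.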